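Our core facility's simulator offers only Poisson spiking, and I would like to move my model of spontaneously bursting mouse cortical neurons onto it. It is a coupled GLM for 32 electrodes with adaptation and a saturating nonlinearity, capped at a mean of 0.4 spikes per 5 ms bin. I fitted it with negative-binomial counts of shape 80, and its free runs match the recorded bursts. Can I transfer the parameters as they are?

Yes, transfer them and use the Poisson sampler. The swap matters when the mean count λ during bursts approaches or exceeds the shape r. Extra empty bins then appear to help end bursts, and losing them can leave bursts frequent but prolonged.

Your λ never exceeds 0.4, and r is 80. The variance ratio, 1 + λ/r, is therefore at most 1.005, and either distribution leaves about 67% of bins empty at peak. You need no refit or added noise. Keep the 5 ms step and do your routine free-running check against the recording.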